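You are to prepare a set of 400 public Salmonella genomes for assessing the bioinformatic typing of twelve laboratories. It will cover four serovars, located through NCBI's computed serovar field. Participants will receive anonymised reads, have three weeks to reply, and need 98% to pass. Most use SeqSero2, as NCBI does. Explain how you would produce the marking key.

The readiest key is the output of an earlier run of the participants' own software. However, a program's name doesn't fix its answer. Where a standard differs systematically from fresh runs, competent analysts lose marks on the same items.

SeqSero2 run locally can depart from NCBI's record for roughly one genome in twenty, usually towards the same alternative. Why is not known, and the estimate comes from one serovar and pipeline. Even half that rate would fail a laboratory that had done nothing wrong.

The key must therefore be established afresh, with the stored call kept only for comparison. Run SeqSero2 locally, bettercallsal on reads and SISTR on assemblies, recording SISTR's antigen, cgMLST and overall calls separately. Replace genomes with multiple bettercallsal serovars and SISTR quality warnings, as they are probably mixed.

For remaining conflicts, add laboratory-confirmed references and build a tree of fliC or fljB for H antigens, or rfb for O antigens. Cluster the cgMLST allele profiles, and then the gene content. Amend the key when these analyses and the local calls all contradict the database. Do so even if the cgMLST label retains the old name, since matching to the nearest reference can overlook an antigen difference. Leave unscored any genome whose renaming rests on genome similarity alone, unless antisera can settle it.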